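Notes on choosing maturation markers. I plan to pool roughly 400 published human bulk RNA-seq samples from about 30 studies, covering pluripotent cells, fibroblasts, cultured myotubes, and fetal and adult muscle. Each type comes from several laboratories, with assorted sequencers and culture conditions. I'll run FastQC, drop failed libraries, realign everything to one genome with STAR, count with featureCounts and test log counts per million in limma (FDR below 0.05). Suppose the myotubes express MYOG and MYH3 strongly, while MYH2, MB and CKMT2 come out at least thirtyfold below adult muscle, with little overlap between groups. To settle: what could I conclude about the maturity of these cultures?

Let's start with what limma on log counts per million assumes. It grew up on fairly similar samples processed together, so it relies on comparable library composition and on technical variation not tracking the groups. We have neither guaranteed, so let's size both.

Could laboratories and platforms create this gap? Realignment removes pipeline differences but leaves those from library preparation and culture. For well-expressed, polyadenylated messages like these, technical shifts are typically a few-fold, as a rough guide. We would need thirtyfold, in the same direction, for three genes across several laboratories. The small overlap between groups argues against that, and strong MYOG and MYH3 show that the myotube libraries detect muscle transcripts well. Samples sharing a study do make our FDR optimistic, so we should model study as a random effect, but the gap will survive.

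What about composition? Adult muscle spends many reads on a few contractile and mitochondrial transcripts, which, if anything, depresses its other counts per million. Cultures also contain unfused cells, but even half the RNA coming from those would dilute our markers only twofold.

So we can conclude that these cultures have differentiated but remain transcriptionally immature, with an embryonic or fetal-like myosin pattern and little of the adult contractile and oxidative programme. MYH2, MB and CKMT2 are sensible maturation markers, read against MYH3. This describes the cultures on average, and matching them to a developmental stage would need the wider comparison with our fetal samples.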